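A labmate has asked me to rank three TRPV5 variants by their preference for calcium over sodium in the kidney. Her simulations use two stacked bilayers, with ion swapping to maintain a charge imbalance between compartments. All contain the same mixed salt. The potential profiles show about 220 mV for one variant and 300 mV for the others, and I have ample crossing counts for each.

I cannot rank these yet. A charge imbalance drives ions just as an applied field does, and at such voltages calcium may stop blocking sodium. A simulated preference of tens to one can sink to about even. Unequal voltages also confound the variants.

I will reduce the imbalances until all three sit at the same effective voltage, about 100 mV or less, then run longer and recount with uncertainty intervals. The threshold for this setup is unknown, so I will report the old ratios separately and see how far they shift.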